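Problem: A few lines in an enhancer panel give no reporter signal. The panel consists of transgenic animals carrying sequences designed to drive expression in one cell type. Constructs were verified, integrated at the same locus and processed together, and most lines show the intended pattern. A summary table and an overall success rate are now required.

Explanation: These controls never establish that a blank line still has its target cells. Losing or altering that population can mimic an inactive enhancer and conceal damage to the animal. How often this happens is poorly known, so check every negative line.

Remedy: Unless an independent label already confirms the cells' presence and identity, stain for the reporter together with a cell marker unrelated to the transgene. Use roughly ten age-matched specimens per line and a positive control line. Identify the population anatomically and image all of it.

- When marked target cells contain reporter, enter "active."
- When the marker is normal and the reporter absent, enter "no detectable activity at this stage."
- When neither appears, enter "inconclusive."

Repeat the stain if the marker also fails in other places where it belongs. Otherwise, investigate double negatives using another marker, a nuclear dye and an independent transformant before claiming cell death or its cause.

Reporting: Tabulate the categories separately with specimen counts. Divide active lines by all lines tested, since omitting unresolved ones can inflate the rate.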